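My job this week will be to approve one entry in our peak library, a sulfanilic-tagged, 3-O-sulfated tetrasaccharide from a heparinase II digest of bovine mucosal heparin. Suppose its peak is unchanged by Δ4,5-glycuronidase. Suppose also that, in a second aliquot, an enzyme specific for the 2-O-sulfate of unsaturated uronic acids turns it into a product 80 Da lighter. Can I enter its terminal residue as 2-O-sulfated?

I would hold this entry back if it rested on glycuronidase alone, because in these bovine digests many tagged 3-O-sulfated tetrasaccharides withstand that enzyme even with an unsulfated terminal 2-position. Here, though, I have the second aliquot. That enzyme is Δ4,5 2-O-sulfatase, and the 80 Da loss means it removes one sulfate from the very position I am asking about. This is direct evidence, and the lack of glycuronidase cleavage agrees with it. No further digestion is needed, so I will approve the entry as 2-O-sulfated.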